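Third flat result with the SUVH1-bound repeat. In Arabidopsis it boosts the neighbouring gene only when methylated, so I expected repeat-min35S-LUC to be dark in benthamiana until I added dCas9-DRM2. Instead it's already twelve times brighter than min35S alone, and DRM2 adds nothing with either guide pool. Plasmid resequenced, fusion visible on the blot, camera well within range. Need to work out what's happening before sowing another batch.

My best bet is that the repeat is already methylated without DRM2, so try removing methylation with dCas9-TET1cd. Infiltrated T-DNA can pick up methylation de novo, and benthamiana's own SUVH1 relatives could read it, explaining both the brightness and the flat response. Next is that the repeat acts as an enhancer or promoter here regardless of methylation. If your LUC has no intron, the repeat could also be driving expression in Agrobacterium.

Host methylation isn't a given, so check by bisulfite PCR on the repeat, with and without DRM2, from leftover or frozen tissue. Anchor one primer in the vector and spike in unmethylated lambda to check conversion. Agrobacterium plasmid will dilute the real signal, so score individual molecules, ignore bacterial methylation motifs, and be wary of a low average. Meanwhile, image the reporter culture with luciferin beside the min35S strain. If it's much brighter, you need intron LUC before interpreting anything else.

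If the repeat is heavily methylated in both samples, DRM2 probably has nothing to add, and TET1 is the deciding test. Try guides separately, including a central one, since editing appears local. Compare with a scrambled guide, catalytically dead TET1 and dCas9 alone on the same leaf. Methylation and light should fall together only with targeted, active TET1. To test added methylation, try an integrated reporter with dCas9-MQ1(Q147L) in Saccharomyces cerevisiae, which has no methylation of its own. Yeast lacks SUVH1, though, so a negative there is inconclusive.

If the repeat is unmethylated alone and methylated with DRM2, the effector works and the twelvefold boost is probably independent of methylation. A few deletions should locate the activity, and 5′ RACE would show whether transcription starts inside the repeat. If it's unmethylated in both, you haven't tested the idea yet, since the blot only shows that the fusion is made. I'd then check the guides with a dCas9 activator.

Sowing can wait for the methylation result, but start the TET1 cloning now. Any spare plants can go to a reporter-only time course over days one to four, to see whether the boost over min35S tracks methylation. If you can't get distinct methylation states transiently, move to stable Arabidopsis reporters and cross the same insertion into suvh1 and RdDM mutants.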